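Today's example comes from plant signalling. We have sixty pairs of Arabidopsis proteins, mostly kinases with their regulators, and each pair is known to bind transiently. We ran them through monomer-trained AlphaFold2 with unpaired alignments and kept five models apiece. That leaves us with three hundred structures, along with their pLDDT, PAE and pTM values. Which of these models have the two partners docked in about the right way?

You will be tempted to sort by confidence. Instead, relax the models and sort by interface energy.

Think about what a failure looks like. Both chains are usually well folded, so whole-model pLDDT tells you little. But they often barely touch, which is probably why energy exposes them. Interface pLDDT is useful, though scarcely better than pTM. It recognises excellent models and has more trouble telling roughly correct ones from wrong ones.

First, run Rosetta FastRelax on everything, or clashes will dominate your energies. Constrain backbone and side chains to their starting coordinates, with constraint ramping off. Include the input side chains, add extra rotamers with -ex1 and -ex2, and allow hydrogen optimisation and His/Asn/Gln flips.

Second, run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Roughly −16 Rosetta units or lower means probably correct. IRAD, with a cutoff near −128, does about as well.

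Third, look for support. Average pLDDT over residues within 4 Å of the other chain, giving zero if nothing touches. A value above about 84, or pTM above 0.8, backs the pose. Prefer models that pass on both energy and confidence, but don't throw out a good-energy model just because its confidence is middling.

Fourth, test all this on similar complexes of known structure. Results from other labs are mixed, the cutoffs come from one benchmark, and energy varies with interface size and relaxation protocol. Pick thresholds that maximise sensitivity plus specificity, and bootstrap by complex. Then remove the contactless models and confirm that energy still beats interface area.

Remember that we are sorting a pool of models of known binders. This doesn't establish whether two proteins interact, or which score best orders one pair's five models. Energy's advantage is also not established for obligate complexes or AlphaFold-Multimer.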